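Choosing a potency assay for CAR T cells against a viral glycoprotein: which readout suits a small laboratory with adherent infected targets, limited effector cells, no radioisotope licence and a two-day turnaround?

I'd use a luciferase killing assay, which needs few effectors and only a plate luminometer. Make a stable firefly luciferase target line beforehand.

- Seed 10,000 targets per well in white 96-well plates and infect early enough for surface glycoprotein to appear.
- Add CAR T cells at 3:1, 1:1 and 0.3:1 in triplicate, about 130,000 cells per target condition.
- Add luciferin at 150 µg/mL after 18 to 24 hours and read.

Normalise to infected targets alone, since infection can reduce the signal, and include uninfected targets and untransduced T cells.

If you can't engineer the targets, use an overnight IFN-γ ELISA, although it measures activation rather than killing. Free virions carrying the glycoprotein may also trigger the CAR, so give that assay a control of T cells with purified virus and no targets. Impedance gives label-free killing kinetics if you can borrow an instrument. I'd skip LDH because dying effectors and viral lysis both contribute.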